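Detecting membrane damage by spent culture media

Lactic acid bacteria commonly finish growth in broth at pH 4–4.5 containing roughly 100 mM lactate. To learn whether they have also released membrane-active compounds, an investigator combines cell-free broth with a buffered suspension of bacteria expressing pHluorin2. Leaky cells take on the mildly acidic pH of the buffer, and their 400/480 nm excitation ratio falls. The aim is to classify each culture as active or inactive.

Neutralize each supernatant to the assay pH, 6.2, with NaOH before adding cells. Acidic broth containing lactate can weaken fluorescence and abolish both excitation maxima, even with an equal volume of 200 mM MES present. The resulting ratio may either mimic damage or conceal it.

Next, verify the spectrum by also exciting at 440 nm, keeping emission at 520 nm. Accept a ratio only when this reading lies below the average of the 400 and 480 nm readings. Apply this rule to apparently inactive cultures too, and repeat failing samples after checking their pH.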